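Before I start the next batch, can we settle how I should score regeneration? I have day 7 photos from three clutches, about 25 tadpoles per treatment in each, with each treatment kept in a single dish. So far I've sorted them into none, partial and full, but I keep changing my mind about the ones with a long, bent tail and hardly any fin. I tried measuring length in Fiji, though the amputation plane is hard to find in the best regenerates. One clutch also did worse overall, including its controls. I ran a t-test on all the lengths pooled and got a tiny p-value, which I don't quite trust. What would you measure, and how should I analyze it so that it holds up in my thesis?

Make regenerate length your main measurement, and treat the dish as the replicate. You're right to distrust that p-value, because tadpoles sharing a dish aren't independent, so you have three replicates per treatment rather than 75.

Trace the notochord to the tail tip with Fiji's segmented line, following any bend. Since the cut disappears, measure from the vent and subtract the stump length photographed just after amputation, using dish means if animals aren't tracked. Some stump growth will be included. For your existing photos, use vent-to-tip length relative to snout-to-vent length, provided the cuts were consistent.

Keep the categories as a secondary score, with written rules and example photos. I'd call long, bent, finless tails partial, reserve full for straight tails with restored fin, and record bending and fin loss separately. Score everything with the filenames blinded.

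Analyze dish means by ANOVA with treatment and clutch as factors, or a t-test paired by clutch for two treatments. Keep the poor clutch, since this accounts for its lower baseline. Plot the dish means by clutch and report the difference with its confidence interval.

For the next batch, randomize stage-matched tadpoles into three dishes of eight or so per treatment, record deaths, and aim for five or six clutches overall. Then average the dishes within each clutch and treatment, and run the same analysis.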